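Bacteria in diluted honey often start growing sooner when catalase is added. Because this enzyme destroys peroxide, the time gained is taken to measure peroxide's antibacterial contribution. Yet catalase also weakens inhibition by another ingredient, methylglyoxal, for reasons still unsettled. A tool for removing one factor can thus exaggerate that factor's importance.

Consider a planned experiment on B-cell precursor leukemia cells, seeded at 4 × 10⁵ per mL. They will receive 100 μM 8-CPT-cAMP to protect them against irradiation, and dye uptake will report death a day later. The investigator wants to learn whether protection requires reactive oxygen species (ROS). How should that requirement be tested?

Here again, the answer will come from a comparison with and without a removing agent, which cannot separate that agent's several effects. ROS correspond to peroxide, and the scavenger to catalase. Any additional killing will resemble cancelled protection and overstate the role of ROS.

The match is imperfect in a way that determines the control. Catalase weakens an existing activity, whereas the usual scavenger, N-acetylcysteine, creates a new one with 8-CPT-cAMP. Each is tolerated separately, but together they cause heavy apoptosis, apparently unrelated to ROS removal.

Choose ascorbate, at 100 μM for one hour, then add the agonist and irradiate 45 minutes later. Check ROS suppression two hours afterwards. Keep unirradiated counterparts of vehicle, each compound and the pair, and establish that the pair is nontoxic before calculating protection.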